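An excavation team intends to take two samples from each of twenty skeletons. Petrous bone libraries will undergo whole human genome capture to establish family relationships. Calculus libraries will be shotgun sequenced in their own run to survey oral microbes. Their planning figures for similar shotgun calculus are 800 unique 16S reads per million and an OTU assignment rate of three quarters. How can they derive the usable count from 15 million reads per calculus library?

Sequencing produces N million reads, of which s per million are unique 16S matches, and a fraction f of those receive an OTU. The usable count is therefore N × s × f. Borrowing f from shotgun work fails when the calculus itself undergoes human genome capture, which roughly halves f without reducing the 16S proportion. In this project only the bone libraries are captured, so the calculus keeps its ordinary rate. Substituting gives 15 × 800 × 0.75 = 9,000. The team should plan on about 9,000 assigned reads per library and proceed as usual.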